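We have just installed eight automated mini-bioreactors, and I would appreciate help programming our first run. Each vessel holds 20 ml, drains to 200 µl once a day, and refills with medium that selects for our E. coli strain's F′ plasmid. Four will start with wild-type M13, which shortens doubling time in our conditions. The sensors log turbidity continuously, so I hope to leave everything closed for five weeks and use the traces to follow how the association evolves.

Program a dose of uninfected ancestor into every refill, and sample the vessels for phage. Your drain cycle is serial passage, under which M13 can drop out of most populations despite an early growth advantage and receptor selection. Infection seems to be inherited imperfectly, and incoming susceptible cells probably keep production going.

Aim for A/(A + E) = 0.01, with A the added cells and E the cells left after draining. At equal culture densities, that means 200 µl of a hundredfold dilution of ancestor per vessel. Prepare it daily from an overnight culture started from frozen stock, because a continuously growing reservoir would evolve. Dose the four controls as well, so that all vessels receive the same immigration.

Turbidity cannot tell you whether M13 remains, since doubling times can stay short without it. Every fifth cycle and at shutdown, place 2 µl of filtrate from each vessel on an ancestor-seeded 0.7% agar overlay, and run phage PCR on cultures that test negative. The dose is unproven in your reactors, so pilot a few levels, including none, and keep the smallest that works.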